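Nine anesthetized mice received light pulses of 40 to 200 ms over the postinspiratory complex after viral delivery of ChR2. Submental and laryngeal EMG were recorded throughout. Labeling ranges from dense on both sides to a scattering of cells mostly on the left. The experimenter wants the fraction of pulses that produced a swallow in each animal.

A fully triggered swallow generator runs its own sequence, submental first, regardless of pulse length. Sparse, uneven expression may activate both muscle groups without launching that sequence, leaving the light to set the duration. Two bursts therefore cannot prove a swallow.

So compute lag = laryngeal peak time − submental peak time, and regress burst duration on pulse duration for each mouse and pattern. Swallows have positive lag, outlast short pulses, and give near-zero slope. Score pulse-confined pairs with negative lag and positive slope separately, as atypical. This reversal is provisional, so compare against water-evoked swallows.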